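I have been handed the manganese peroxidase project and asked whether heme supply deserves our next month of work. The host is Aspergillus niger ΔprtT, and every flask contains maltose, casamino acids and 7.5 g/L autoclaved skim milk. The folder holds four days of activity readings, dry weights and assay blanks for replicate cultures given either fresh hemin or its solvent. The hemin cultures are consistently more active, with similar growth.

When would a supplement mislead me about heme? That happens when the evidence comes from hemoglobin, which delivers protein as well. Heme-free soy or skim milk at about 5–7.5 g/L can reproduce its boost even without prtT, while hemin may do nothing. Albumin reproduces so little that using it as the only control makes heme look responsible.

Here, though, milk is already in both sets of flasks at a suitable dose, and the only difference is hemin. Added protein cannot explain the gap. I can take the ordinary reading, that heme supply is worth pursuing, and run a normal dose response.

1. I will subtract the matching blanks from the existing readings, since hemin can contribute background in peroxidase assays.
2. I will prepare fresh hemin and choose doses below and above the current one, including zero. Every flask will receive the same amount of solvent and start at the same pH.
3. I will inoculate triplicate flasks from one spore suspension, keeping the medium, temperature and shaking unchanged.
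4. I will sample daily for four days, clear the broth and measure initial rates within the assay's linear range. Final dry weights will show whether high doses impair growth.
5. I will plot corrected activity against dose for each day and choose the lowest dose that gives close to the maximum.
6. I will repeat that condition with an independent inoculum and a new stock. Hemin responses differ between laboratories, so I want the repeat before relying on this one.

If the gain holds, I will adopt that dose and recommend spending the month on heme supply. Any engineered strain will be compared with its parent, with and without hemin, to see whether it needs less supplement. I see no reason to delay this work for another protein screen.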